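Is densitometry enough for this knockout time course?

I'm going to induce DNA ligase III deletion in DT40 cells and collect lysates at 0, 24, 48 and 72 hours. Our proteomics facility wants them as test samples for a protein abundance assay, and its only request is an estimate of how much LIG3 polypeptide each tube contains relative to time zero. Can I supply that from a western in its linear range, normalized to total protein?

Yes. The trouble with this deletion arises when people treat the band as working enzyme to schedule repair experiments. In DT40, extract ligation collapses by days 2 to 3 while the band remains, although labs' results differ and those users should compare both readouts themselves.

Your facility is asking how much polypeptide is present, and a molecule counts toward that whether or not it can ligate. Subtract background, divide each band by its lane's total protein, express the result relative to time zero, and send those values with the tubes.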